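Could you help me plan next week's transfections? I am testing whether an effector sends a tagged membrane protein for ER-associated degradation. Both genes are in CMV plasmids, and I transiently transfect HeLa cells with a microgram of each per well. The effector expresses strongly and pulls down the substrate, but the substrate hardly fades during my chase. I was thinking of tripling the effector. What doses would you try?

Move your substrate to a weaker promoter, such as SFFV U3, before changing the effector dose. CMV-driven substrate is probably swamping the endogenous ubiquitination and extraction machinery, which additional effector cannot replace.

Try 50 to 500 ng of the new plasmid per well in six-well plates, keeping total DNA constant. Choose the lowest dependable signal, then titrate your CMV effector.

This explanation rests on limited evidence, so test it. If the surviving fraction shrinks as you reduce substrate, overload was concealing degradation, and you should work where it stops shrinking.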